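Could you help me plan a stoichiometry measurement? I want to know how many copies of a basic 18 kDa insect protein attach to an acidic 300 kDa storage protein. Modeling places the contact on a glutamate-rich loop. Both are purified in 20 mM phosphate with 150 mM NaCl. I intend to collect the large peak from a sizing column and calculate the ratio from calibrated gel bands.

A column fraction shows only the binding that survives the run, and salt weakens binding between opposite charges. Your ratio could therefore read zero for real partners. Human lactoferrin stays on adenovirus C5 hexon at 5 mM NaCl but mostly leaves at 10 mM. That limit is known for one pair, so find yours.

Dialyze portions into 20 mM HEPES, 5 mM NaCl, pH 7.2. Omit the phosphate, which alone contributes over 40 mM ionic strength. Start with the small protein in twofold molar excess, allow five minutes on ice, and stop if it precipitates. Compare this with your present buffer, running each protein separately too.

Quantify only co-eluting bands. Never infer occupancy from a missing free peak, because that protein may be stuck to resin. Seek it in a high-salt wash, then re-equilibrate.

If both buffers work, keep yours. If neither does, test in solution. If only low salt works, step NaCl upward to locate the limit, measure below it, and confirm by low-salt native mass spectrometry. Report that ratio with its buffer and mixing ratio, without claiming it holds in the insect.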